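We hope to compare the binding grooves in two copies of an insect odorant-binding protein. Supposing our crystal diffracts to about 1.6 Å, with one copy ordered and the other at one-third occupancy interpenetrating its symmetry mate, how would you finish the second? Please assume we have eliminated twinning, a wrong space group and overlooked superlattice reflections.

Fitting it in place means disentangling faint, superimposed densities, so use a temporary tripled cell. Triple an axis that avoids clashes, and model the ordered copy three times and the other once, at full occupancy. Multiply the corresponding index by three and assign free-R flags even to unmeasured reflections, retaining existing flags. REFMAC5 fills those from your model, separating the densities without contributing experimental information. Rebuild with strict validation, then collapse and refine against the original data with the partial copy at 0.33. Compare the grooves only in that final model.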